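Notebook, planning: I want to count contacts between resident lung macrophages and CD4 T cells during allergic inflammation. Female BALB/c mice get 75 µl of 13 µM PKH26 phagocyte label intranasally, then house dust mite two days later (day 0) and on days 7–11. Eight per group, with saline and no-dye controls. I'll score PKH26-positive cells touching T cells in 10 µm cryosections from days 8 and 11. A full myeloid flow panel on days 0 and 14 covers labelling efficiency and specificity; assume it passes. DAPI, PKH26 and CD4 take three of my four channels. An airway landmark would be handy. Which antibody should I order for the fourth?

Before spending the channel on EpCAM, I should work out what a red patch beside a T cell could be in these sections. Inflamed lung is full of autofluorescent macrophages and eosinophils, but no-dye mice given dust mite will set that threshold. Fading doesn't worry me much either, since a heavily loaded macrophage should stay visible through a few divisions in thirteen days.

Wholesale transfer of dye from dying residents to recruited cells would be more serious. However, my flow days bracket both imaging days, and transfer on that scale should still show on day 14. Given a pass, I can accept that most live, labelled myeloid cells are the ones I intended.

That doesn't quite cover what I'm scoring, though. Flow discards debris, whereas a section retains dye aggregates and fragments of dead macrophages. In a crowded infiltrate cut at 10 µm, these can easily appear to belong to a neighbouring nucleus. I'm also selecting for cells that touch T cells, so a few dendritic cells carrying scavenged dye could be negligible by flow yet supply a sizeable share of contacts. And because the label sits in phagosomes, it won't show me the cell edge that is supposedly doing the touching. A surface marker would address both identity and outline, while I can already recognise airways from their ring of closely packed epithelial nuclei in DAPI.

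CD11c would include the very dendritic cells I want to exclude, and CD68 is mostly intracellular. Siglec-F is bright on resident alveolar macrophages, lower on recent recruits and essentially absent from dendritic cells. It will also stain plenty of eosinophils, but those are smaller, with ring-shaped or lobed nuclei.

I'll order anti-Siglec-F directly conjugated to Alexa Fluor 647, and count a contact only when the dye lies inside a large, Siglec-F-outlined cell with an unsegmented nucleus. Miscounting with dye alone is only a risk, but I'm fairly confident this is the better use of the channel.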